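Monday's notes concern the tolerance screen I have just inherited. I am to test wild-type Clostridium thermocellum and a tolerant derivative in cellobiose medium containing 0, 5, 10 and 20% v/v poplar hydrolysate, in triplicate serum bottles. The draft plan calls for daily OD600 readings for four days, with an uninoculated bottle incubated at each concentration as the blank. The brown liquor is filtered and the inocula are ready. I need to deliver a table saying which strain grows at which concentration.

I should blank every sample with its own supernatant. Starting just after inoculation, I will read the mixed sample against water, spin it down, and promptly read the clear liquid at the same dilution and path length.

Cell OD = whole-culture OD − supernatant OD.

My reason is that either strain can lighten poplar hydrolysate, enough to read below zero against the planned blank. That bottle follows abiotic drift but cannot follow color removed by cells. Modest growth plus fading could give me a flat line, and I would put the tolerance limit too low. The strains may fade the medium differently, so each bottle needs its own correction every day.

I will enter "growth" when cell OD rises beyond replicate noise and settle borderline cases with cell counts. I cannot assume this correction is validated for our liquor, so I will also count a few clear growers and spin the uninoculated controls to look for precipitates.

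Any negative entry will say "within four days," because inhibited cultures can lag for more than a week.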